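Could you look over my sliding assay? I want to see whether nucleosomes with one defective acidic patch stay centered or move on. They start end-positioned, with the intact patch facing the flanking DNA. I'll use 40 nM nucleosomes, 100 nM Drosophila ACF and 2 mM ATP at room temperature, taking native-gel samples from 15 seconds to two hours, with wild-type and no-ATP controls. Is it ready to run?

Many would worry that mutant octamers drift unaided, but your no-ATP sample covers that.

What made me pause was an impaired substrate on an ordinary timetable, since a delayed response can be mistaken for none. In some mutant mice, an implantation signal seems useless on the normal day simply because the uterus becomes receptive later.

That mistake requires the response to fall outside your window. It does so when nucleosomes outnumber ACF: departure from the center takes overnight to days, and the intermediate passes for the product. You, however, have 100 nM enzyme for 40 nM nucleosomes. At that excess, Drosophila ACF shows both phases within an ordinary room-temperature course.

Run it as written. Quantify centered, end-positioned and free DNA bands in each lane, and expect the asymmetric band to rise and then fall while wild type stays centered.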